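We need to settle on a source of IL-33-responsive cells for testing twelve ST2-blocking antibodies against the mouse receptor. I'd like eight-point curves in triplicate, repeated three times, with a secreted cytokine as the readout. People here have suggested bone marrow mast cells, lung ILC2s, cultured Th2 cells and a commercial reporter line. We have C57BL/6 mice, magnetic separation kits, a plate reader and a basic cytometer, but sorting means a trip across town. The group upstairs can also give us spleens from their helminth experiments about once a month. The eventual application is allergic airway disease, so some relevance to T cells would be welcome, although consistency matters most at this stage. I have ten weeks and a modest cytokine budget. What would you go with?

I'd go with bone marrow mast cells and an IL-6 ELISA. They express native ST2, respond strongly to IL-33 alone and need no sorting. Your design takes 864 wells before controls, so at 50,000 cells per well you'll need roughly 55 million, which a few mice should comfortably supply.

Start marrow from three mice now, as separate cultures in complete RPMI with 10% serum, 2-mercaptoethanol and 10 ng/mL IL-3. Feed twice weekly, carrying the nonadherent cells forward. SCF improves yield but is optional, and WEHI-3 conditioned medium is a cheap IL-3 source if someone has it. By four to five weeks, expect over 90% to be positive for both c-Kit and FcεRI, and confirm ST2 then. That leaves week six for a pilot, seven to nine for the runs and one spare.

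In the pilot, titrate IL-33 from 0.01 to 100 ng/mL and choose a dose near the EC80, since excess ligand makes blockers look weak. Preincubate with antibody for 30 to 60 minutes, using fourfold dilutions from about 30 µg/mL, then add IL-33 and collect supernatants after a fixed overnight incubation. Include unstimulated, IL-33-only, isotype, antibody-only and known blocker controls. Mast cells carry Fc receptors, so check whether Fc block shifts the curves. Use one culture per repeat and one aliquoted IL-33 lot throughout, and budget for about a dozen ELISA plates plus pilots.

The reporter line is the better choice if it arrives quickly, is confirmed to use mouse ST2 and you can accept a reporter readout. Many express the human receptor, which also responds to mouse IL-33, so check carefully. It's also my fallback if the mast cells look poor at week four. Lung ILC2s need too much sorting and expansion, and the monthly spleens would add infection-dependent variability to the main screen.

For T cell relevance, confirm your best two or three antibodies on Th2 cells from those spleens, ideally two weeks into Heligmosomoides polygyrus infection. Culture magnetically isolated CD4 cells at 0.5 million/mL for five days with 100 U/mL IL-2 and 25 ng/mL IL-33. Leave out anti-CD3/CD28, which lowers the ST2-positive yield from these already primed cells. Check ST2, then wash and rest them overnight in IL-2 before measuring IL-13 after IL-33 plus IL-2 or IL-7. If the spleens won't suit, use Th2 cells polarised for two rounds and rested, starting around week five and confirming ST2 first.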